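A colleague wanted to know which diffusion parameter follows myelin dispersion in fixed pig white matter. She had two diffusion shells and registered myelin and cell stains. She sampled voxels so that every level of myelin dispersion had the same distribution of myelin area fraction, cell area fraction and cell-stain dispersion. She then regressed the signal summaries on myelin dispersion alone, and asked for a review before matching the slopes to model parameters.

Her regression is appropriate. A lone dispersion slope misleads when the more dispersed voxels also hold less myelin. It then inherits a small drop in the spherical mean and resembles extra-axonal space replacing axons. In her sample, myelin density is distributed identically at every dispersion level, as are both cell metrics. There is no density trend to inherit, and adding those predictors would leave the slope essentially the same. She can carry on as planned.

1. Keep the rotationally invariant l=0 mean and l=2 anisotropy of each shell as the responses, with an intercept and centred myelin dispersion as the predictors. The intercept gives the baseline signal.
2. Multiply the slopes by the span of dispersion between its 0.1th and 99.9th percentiles to obtain the change Δy. Resample voxels with replacement and refit to obtain its covariance C.
3. Simulate about 20,000 parameter sets from priors appropriate to fixed pig tissue. Nudge each parameter in turn, moving fractions in opposing pairs so that their total stays at one.
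4. Learn how the mean μ and covariance Σ of each signal derivative depend on baseline signal, and evaluate them at her intercept.
5. Compute each candidate's likelihood from Δy ~ N(aμ, a²Σ + C), integrating over positive and negative change sizes a. Rescale the scores to total one.
6. Plot the leading prediction against the measured change and calculate the chi-squared distance. If the effect is purely one of orientation, the means should stay flat in both shells. If nothing fits, she should call the change unexplained, however high the top probability is.

Her write-up should note that the comparison considers one parameter or fraction swap at a time, and cannot account for unstained features such as unmyelinated axons. Neither limit is a reason to redo her regression.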